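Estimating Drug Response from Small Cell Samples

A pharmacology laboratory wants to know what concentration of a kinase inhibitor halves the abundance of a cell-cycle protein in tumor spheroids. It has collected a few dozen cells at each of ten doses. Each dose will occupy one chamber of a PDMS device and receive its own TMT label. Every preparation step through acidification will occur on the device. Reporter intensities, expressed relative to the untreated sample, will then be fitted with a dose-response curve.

A fitted curve cannot distinguish protein lost through drug action from peptide stranded in a device. Reliable recovery therefore comes first, and in PDMS it depends partly on the choice of quencher. Hydroxylamine works well in tubes, but following it with formic acid inside PDMS can darken the polymer and create bubbles. A bubble that obstructs one chamber could distort an entire dose point.

The remedy is to consume excess label with Tris. For a labeling volume V, add V/3 of 200 mM Tris at pH 8 and shake for one hour, since chambers mix slowly. Then add 4V/3 of 10% formic acid, giving 5% acid in about 2.7V. Pool and desalt on C18. Bicarbonate buffer such as TEAB need not be replaced.

Knowledge of this incompatibility comes from a single platform, and neither safe hydroxylamine concentrations nor peptide losses have been established. A blank device should therefore be imaged before and after acidification. If its appearance changes, omit the quencher and the buffer in turn to locate the cause before committing the dose series.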